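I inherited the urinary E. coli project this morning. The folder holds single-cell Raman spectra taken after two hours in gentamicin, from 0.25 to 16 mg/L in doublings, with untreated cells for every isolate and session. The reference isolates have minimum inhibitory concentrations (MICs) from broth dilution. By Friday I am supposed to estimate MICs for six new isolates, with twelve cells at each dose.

What will the cells look like near the MIC? With gentamicin, perhaps half will seem untouched. The rest can split, with some rising at nucleic-acid bands such as 783 cm⁻¹ and falling at protein bands such as 1443 cm⁻¹, and others doing the reverse. Pooling my twelve would cancel those changes and push my estimates too high. A straight boundary won't help, since the unaffected cells sit in the middle.

So I need a verdict per cell. I'll correct backgrounds, normalise, and subtract the untreated mean for that isolate and session from everything, controls too. Extreme cells stay in, because they may be my responders.

I'll teach a radial-kernel support vector machine to distinguish untreated from inhibited cells in the susceptible references, tuning only within training folds. For each new isolate, my estimate is the dose where most cells become "affected". The dose just below may wobble.

I don't know how much this beats averaging, and it has little validation across strains. I'll run both on held-out sessions and isolates against the broth values.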